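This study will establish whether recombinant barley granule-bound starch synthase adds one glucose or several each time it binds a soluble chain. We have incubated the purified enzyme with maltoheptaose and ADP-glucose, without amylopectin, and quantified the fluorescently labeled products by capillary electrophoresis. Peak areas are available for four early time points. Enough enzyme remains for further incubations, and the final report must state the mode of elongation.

The maltoheptaose data will not decide the question alone. At a degree of polymerization (DP) of 7, this acceptor sits on a boundary. The enzyme looks distributive on shorter chains, accumulates DP7, and appears processive from about DP8, where activity roughly triples. Faster reuse of released DP8 could therefore pass for processivity.

1. We will locate the jump by measuring initial rates on all available lengths at equal, subsaturating molarity.
2. We will run DP9 and maltotriose separately, each at 5 mM with 7.5 mM ADP-glucose. Sampling will begin at a few percent conversion and end before donor depletion.
3. We will compare both series, at equal glucose incorporation, with the distributive model dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), where c is molar concentration and k is the measured relative rate. Unmeasured rates will be held at the last value, then varied.
4. We will infer processivity only if DP9 gives an early excess tail and its fraction of multiply extended products extrapolates above zero at zero conversion.

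Conclusions will be reported by length, as indirect evidence of chain retention.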